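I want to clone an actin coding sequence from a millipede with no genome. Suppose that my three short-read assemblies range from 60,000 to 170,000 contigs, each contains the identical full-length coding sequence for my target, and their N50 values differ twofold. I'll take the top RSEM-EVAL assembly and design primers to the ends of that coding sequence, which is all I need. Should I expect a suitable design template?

A single score is picking your winner, and any such verdict can shift when the way of judging changes. Likewise, an attention test can look dependable within a sitting yet rank people differently a week later, probably because of temporary states.

With assemblies, RSEM-EVAL favours completeness even amid duplication and misassembly, and TransRate can rank them almost oppositely. Results vary across labs, so anyone choosing a whole reference should check both, along with full-length recovery and redundancy.

For that to hurt you, though, switching winners would have to change the sequence you use. Yours is identical in all three. RSEM-EVAL may well pick the most bloated assembly, and you will get exactly the same primers as from the leanest. Take its choice, extract the coding sequence, and clone as usual.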